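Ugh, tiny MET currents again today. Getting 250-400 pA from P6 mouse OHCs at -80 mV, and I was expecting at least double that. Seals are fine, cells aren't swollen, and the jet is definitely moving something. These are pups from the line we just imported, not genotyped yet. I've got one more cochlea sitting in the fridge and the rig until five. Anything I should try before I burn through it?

Leave that cochlea in the fridge until you know the jet is saturating the bundles, since visible movement doesn't guarantee it. On your current prep, use a clean tip about 8 to 10 µm across, place it 5 to 10 µm from an intact bundle along its axis of symmetry, and increase a 50 Hz sine until the current flattens. If it keeps growing as you add drive or move closer, delivery is the problem. Flush out bubbles, tighten the holder and replace the pipette.

If it plateaus at 250 to 400 pA, I'd suspect damaged tip links next. Try neat, upright bundles away from cut edges and anywhere you've already stimulated. For the last dissection, use fresh solution with about 1.3 mM calcium, skip proteases and lift the tectorial membrane gently. Approach with minimal positive pressure, because EGTA or BAPTA leaking from the patch pipette can break links. Make sure nothing contains streptomycin or leftover channel blocker, including the perfusion lines.

Check series resistance too, aiming for under 10 megohms, since a good seal doesn't ensure good access. Also compare like with like: apical cells give smaller currents, and values recorded in low calcium can be roughly one and a half times those in 1.3 mM.

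The small currents could also be real in this line. The best test is a pup of similar age from your established colony, recorded today with the same solutions. Normal currents there would point toward the imported line, while small ones would implicate the rig, solutions or dissection. Save tissue from every pup for genotyping, labeled to match the recordings.

Give troubleshooting about half an hour, then use the last cochlea, since it is deteriorating as it waits. Aim for three or four cells at a known position, each with a bundle image and a saturating series. Even if they stay small, you'll have something interpretable when the genotypes arrive.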